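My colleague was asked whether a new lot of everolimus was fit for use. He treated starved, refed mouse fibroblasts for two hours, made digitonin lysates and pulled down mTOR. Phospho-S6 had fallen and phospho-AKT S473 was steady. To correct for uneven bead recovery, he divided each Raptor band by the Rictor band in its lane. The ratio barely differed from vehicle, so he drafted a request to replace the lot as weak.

The request should wait, because his denominator probably fell too. Two hours of everolimus can reduce both Rictor and Raptor recovery with phospho-AKT unchanged, leaving their ratio nearly flat. Signaling cannot certify a stable partner. Indeed, ATP-competitive inhibitors can suppress phospho-AKT with little loss of association.

He should divide each partner by precipitated mTOR, then by the corresponding vehicle ratio, across about four matched replicates. Loss of both would fit an active lot, as the reduced phospho-S6 already suggests. Evidence across cell lines is limited, so his own measurements should decide.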